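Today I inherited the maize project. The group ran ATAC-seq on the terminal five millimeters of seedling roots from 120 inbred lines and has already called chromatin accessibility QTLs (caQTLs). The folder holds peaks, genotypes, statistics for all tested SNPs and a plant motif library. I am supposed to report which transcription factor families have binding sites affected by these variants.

What went into those tubes? A root tip includes cap, epidermis, cortex, endodermis and vascular cells. If I test everything together, an endodermal regulator's handful of sites will be lost among caQTLs from other layers and matches it never binds.

I need regions for each cell state, and published single-cell ATAC from roots of this age can supply them, even from one inbred. Since roots differentiate continuously, I will fit topics, threshold their region probabilities, discard batch topics and keep widely open regions apart.

Both my caQTLs and my non-associated controls must come from the set being tested. Otherwise I would just rediscover which motifs endodermal regions normally contain.

I will call a motif altered when the alleles' scores differ by more than 2, try adjacent thresholds, and run Fisher's exact tests with one correction over all sets and motifs. A pooled run will cover general factors and show whether splitting helped, which I cannot assume in maize. My report must also say that variants missed in bulk remain invisible.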